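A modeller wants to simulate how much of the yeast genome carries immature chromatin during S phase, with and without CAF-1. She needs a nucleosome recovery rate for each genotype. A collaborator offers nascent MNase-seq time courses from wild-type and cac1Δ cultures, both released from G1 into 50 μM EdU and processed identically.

**Will these rates isolate CAF-1's contribution?**

They may not. EdU that wild type tolerates can activate the checkpoint and cripple S phase in cac1Δ, building label stress into her simulation.

**Can she rescale the mutant's clock?**

No, because rescaling leaves the stress. Evidence is qualitative, so she should compare replication and checkpoint activation with and without EdU.

**What data should she request?**

Both strains should grow in heavy isotopes, then replicate in light medium without EdU. CsCl gradients separate replicated heavy-light nucleosomal DNA from unreplicated heavy-heavy DNA for sequencing and comparison.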